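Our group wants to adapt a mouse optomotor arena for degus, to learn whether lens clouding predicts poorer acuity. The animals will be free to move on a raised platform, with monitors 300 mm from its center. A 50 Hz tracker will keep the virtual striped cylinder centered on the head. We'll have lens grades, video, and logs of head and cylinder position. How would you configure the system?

The natural first move is to minimize delay so that the cylinder sticks to the head. I would deliberately slow it. In mice, excessively fast shifts produce apparent agitation, and sometimes a loop develops in which the animal jerks, the cylinder follows, and the animal jerks again. This is known from young male C57BL/6J mice on one four-monitor system, so treat it as something to look for in degus.

1. Compute the center as a moving average of head position. Leave stripe rotation and scored head angles outside that calculation.
2. Tune on live degus, as stored video cannot respond. Search the logs for jerks that both follow and produce shifts.
3. Enlarge the window gradually until any loops end. Twenty frames works for mice and would span 0.4 seconds here, but let behavior decide.
4. Divide the head's offset from the center by screen distance to approximate the maximum spatial frequency error. A 15 mm lag at 300 mm gives about 5%.
5. In a few animals, interleave repeated one-minute trials with raw, averaged and stationary centers. Count startles and loops from video, because tracking faults can resemble jerks. If even stationary trials are unsettled, look for another disturbance first.

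Why would shifts upset an animal? Most likely, sudden motion startles it, perhaps like an approaching object. Alternatively, tracking errors may create the offending jumps, in which case fast, accurate following could be harmless. Step 5 tells you whether averaging helps, but cannot separate these explanations. That uncertainty doesn't alter the plan, since averaging softens both. In mice it ends the loop and yields normal acuity, although an advantage over improved tracking is unproven.

Drop the filter only if raw trials are consistently as calm as stationary ones. Otherwise, use the shortest window that achieves that calm for every degu, regardless of lens grade.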